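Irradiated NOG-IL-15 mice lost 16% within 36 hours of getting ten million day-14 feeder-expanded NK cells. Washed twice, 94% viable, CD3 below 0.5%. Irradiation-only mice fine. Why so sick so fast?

My best bet is acute cytokine toxicity from highly activated NK cells, which varies by donor and is worse after irradiation. Washing leaves the cells activated, so I'd rest the next batch before transfer. It is too early for classical GVHD. Get the vet involved now, provide warmth, fluids and wet food, and check your endpoint, because 16% is at or near many limits.

1. The cells probably went in too activated. High plasma human IFN-γ and GM-CSF would support this. Wash them and culture without cytokines for the final two to four days. CD69 should fall while viability, CD16 and killing hold, and host IL-15 then sustains them. Keep irradiation to about 0.9 Gy, four days beforehand, and omit any injected cytokine.
2. The product may carry endotoxin or microbes, which washing and good viability don't exclude. Test retained cells, supernatant and injection buffer for endotoxin, bacterial growth and mycoplasma, and replace anything suspect.
3. Large activated cells or clumps may have lodged in the lungs. Early breathing trouble and lung histology would point here. Filter the cells and inject slowly in 200 µL, and check for residual feeders by flow.

Check the water too if treated mice were housed separately. Collect plasma now, plus lung, liver and gut from any animal euthanized.

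Resting may not work for every donor, so pilot three irradiated mice with ten million cells rested for 48 hours, following weight, IFN-γ and engraftment. Give three more the final wash supernatant, as illness there implicates something soluble. If rested cells still cause weight loss, try a four-day rest, another donor or two to five million cells. You can also drop the irradiation, though engraftment will probably be lower.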